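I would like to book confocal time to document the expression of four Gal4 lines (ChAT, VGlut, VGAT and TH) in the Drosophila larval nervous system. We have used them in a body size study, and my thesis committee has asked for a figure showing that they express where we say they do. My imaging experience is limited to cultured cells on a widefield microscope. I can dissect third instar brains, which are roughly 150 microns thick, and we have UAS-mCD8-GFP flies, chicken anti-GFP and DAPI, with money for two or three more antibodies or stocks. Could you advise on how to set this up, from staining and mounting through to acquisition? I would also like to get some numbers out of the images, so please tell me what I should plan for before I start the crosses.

Cross each driver to UAS-mCD8-GFP and co-stain for cell identity, since GFP alone cannot show that the cells are the right type. I would buy anti-GABA and anti-ChAT (inexpensive from DSHB), then a nuclear reporter such as UAS-Stinger, because membrane GFP is hard to count. Request anti-TH, anti-VGlut and especially anti-Dilp2 from other labs, as stray expression in the 14 or so insulin cells could explain a size phenotype. ChAT and VGlut antibodies mainly label neuropil, so also compare with published patterns.

Plan both GABA and Dilp2 stains for VGAT-Gal4. In larvae, a commonly used line overlaps only partly with GABA and also labels the insulin cells. If yours labels them and affects size, block Gal4 there with Dilp2-LexA and LexAop-Gal80 to test their contribution. Write "VGAT-Gal4-expressing cells" until you have shown that the GABA-positive ones are responsible.

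Dissect in cold PBS, fix in 4% formaldehyde for 20 to 30 minutes, wash in PBS with 0.3% Triton and block in 5% goat serum for an hour. Incubate in primaries (anti-GFP at 1:1000) for two nights at 4°C, then secondaries and DAPI overnight, washing three times for 20 minutes after each. Borrow anti-chicken 488 and matching 568 or 647 secondaries if necessary. Equilibrate in Vectashield and mount dorsal side up under a No. 1.5 coverslip, with coverslip spacers to prevent squashing.

Take whole nervous system stacks at 20x with 1 to 2 micron steps, then details with a 40x immersion objective at 0.5 to 1 micron. Start with 1024 by 1024 pixels, a pinhole of one Airy unit and sequential channels, avoiding saturation. Signal fades with depth, so use a glycerol objective if available, or mount between two coverslips and image both sides. Allow 30 minutes per brain.

For numbers, plan on eight to ten brains per line from two independent crosses, matched for age, density and temperature. If possible, include the stage when size first diverges. Choose regions beforehand and use Fiji's Cell Counter to score the fraction of GFP cells carrying the marker, the reverse fraction, and the number of GFP-positive insulin cells. Score in single slices, because projections create false overlap, and treat each brain as one replicate.

Include reporter-only and no-primary controls, and make your first booking a pilot with facility staff using TH, whose sparse clusters are easiest to learn on.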